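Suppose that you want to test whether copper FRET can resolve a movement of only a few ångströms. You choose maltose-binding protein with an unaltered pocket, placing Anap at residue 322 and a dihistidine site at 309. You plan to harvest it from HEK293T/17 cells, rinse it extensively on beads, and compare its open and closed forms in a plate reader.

**1. What is the usual way to get the open form, and what is wrong with it?**

One normally rinses away sugar and assumes that the cleft opens. But this labeled protein, from this cell line, can keep reading closed through rinsing and ion exchange, with no response to maltose. Your "open" distance would be about 4 Å too long, and you might wrongly blame the technique for missing the movement.

**2. How do you find out whether your batch is usable?**

Add Cu²⁺ to wells with and without saturating maltose. Divide the fraction of fluorescence remaining by the corresponding fraction for protein without the dihistidine site, and subtract from one to get E. With Förster distance R₀, calculate r = R₀(1/E − 1)^(1/6). A usable batch loses quenching in maltose, lengthening by 4 Å or slightly less, and needs no mutation.

**3. Which protein do you use if it is stuck at the closed value?**

Use W340A, whose weakened pocket gives dependable switching. It binds with an apparent affinity near 0.3 mM, so run your resolution test between zero maltose for open and 10 mM for closed.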